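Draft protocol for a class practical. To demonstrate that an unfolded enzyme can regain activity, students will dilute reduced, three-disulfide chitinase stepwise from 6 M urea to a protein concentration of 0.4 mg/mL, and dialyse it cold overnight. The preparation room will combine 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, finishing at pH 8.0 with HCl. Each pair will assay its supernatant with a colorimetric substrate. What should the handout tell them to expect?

Comments. The finishing step treats a change caused by the additive as an error. Yet substances often help through more than one of their properties, and neutralising an unintended one can weaken the whole treatment.

In this draft, the acid reverses a climb to about pH 10–10.5, which probably aids folding by increasing repulsion between chains and hastening disulfide exchange. Students may well find precipitate and little colour, and conclude that unfolding is irreversible. That expectation rests on the behaviour of one chitinase, with no known pH threshold.

Because the high pH can be part of how arginine free base prevents aggregation, rehearse both versions before writing the handout:

1. Adjust the phosphate and NaCl to pH 8.0.
2. Add 8.71 g/L free base, chill, and record the pH without altering it.
3. Titrate a separate portion to pH 8.
4. Dialyse a small bag in each for about 16 hours, then for 6–12 hours in fresh buffer.
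5. Centrifuge, assay at the same pH, and give the class whichever buffer recovers more total activity.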